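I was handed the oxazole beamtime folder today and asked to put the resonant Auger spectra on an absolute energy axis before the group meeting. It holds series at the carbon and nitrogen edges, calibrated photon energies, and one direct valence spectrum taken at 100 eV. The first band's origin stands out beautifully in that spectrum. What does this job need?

I should anchor on whichever band best keeps its shape on resonance. That beautiful origin could become unrecognisable once core-excited motion redistributes the vibrational intensity, and picking its neighbour would make my binding energies too low.

I'll calibrate the direct spectrum on the origin, match resolutions, and superimpose each isolated one-hole band on its direct version at every photon energy, choosing separately for each edge. The steadiest measurable band's peak supplies BE_ref (direct) and KE_ref (resonant). Each kinetic energy axis then moves by (hν − BE_ref) − KE_ref. If nothing holds steady, I'll need calibrant data at identical analyser settings.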